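This entry is for growing single-serotype *Borrelia hermsii* in antibody-deficient (SCID) mice, for example to prepare antigen. Removing antibody selection does not keep a clone pure. When SCID mice receive 10^6 cells of strain DAH, serotype VlpA7, subcutaneously, most day-10 blood cultures contain both the founder and a switched variant abundant enough to show in routine DNA typing.

The variants come from gene conversion at the variable major protein (vmp) expression locus, which needs no antibody. The founder persists beside them because SCID mice have no adaptive response to clear it. The switches may happen inside the mouse, but the mixtures could also grow from variants already in the inoculum or arising during blood culture.

Before fixing a harvest day, type the inoculum and the day-3 and day-10 blood of a few mice, both directly and after culture, beside a known mixture that sets your detection limit. If only day 10 is mixed, first try harvesting near day 3, provided the yield is enough. If variants appear at another stage, try recloning the inoculum or shortening outgrowth accordingly.

One way to culture and type is to grow 10 μl of blood in 1 ml of BSK-II with 12% rabbit serum at 35°C under 1.5% CO2. Dilute the exponential-phase culture 1:5 in PBS and amplify the expression locus by PCR. Run undigested and HindIII-digested products beside those of the inoculum, and sequence the amplicon, looking for extra bands and overlapping peaks.

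Ambiguous reads can be resolved by cloning the amplicon. Sequencing n clones detects a variant at fraction f with probability 1 − (1 − f)^n. Five clones miss a 20 percent variant one time in three, and catching a 5 percent variant with 95 percent probability takes about 60.

In immunocompetent mice, switching in this strain is undetectable by such typing on day 3, but early SCID harvests still need their own check. Typing is cheap, so do it with other strains, serotypes and doses too, and check before changing those schedules. Switching can also occur during expansion in culture alone.

A day-10 harvest is reasonable when the assay does not distinguish serotypes. A switching-defective DAH mutant lacking the inverted repeat downstream of the expression site makes Vmp and still types as the founder on that day in SCID mice. When strict specificity matters, consider recombinant Vmp. Otherwise, treat wild-type day-10 cultures as mixed by default, type each separately, and pool only those that meet your purity requirement.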